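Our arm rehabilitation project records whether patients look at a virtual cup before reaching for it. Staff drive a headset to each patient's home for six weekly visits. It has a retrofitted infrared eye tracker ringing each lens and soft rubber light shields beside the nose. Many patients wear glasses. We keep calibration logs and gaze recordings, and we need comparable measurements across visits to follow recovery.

Keep the rubber shields folded away from the lenses whenever you fit the headset over glasses. On the Vive Pro Eye, frames can press similar flaps over the illuminators and prevent calibration. The remedy has only informal support, so look at whether our shields move in the same way, and log what refitting achieves.

1. Power the headset on when you arrive. Equipment from a cold car fogs readily. No set duration is known, so confirm that the glasses and headset lenses remain clear on the patient.

2. Hold the shields down while sliding the headset over the frames, then check that they have not flipped back. Do this after every break too. It is the most important step, and asking about the picture cannot replace it, because covered illuminators may leave the view intact.

3. Calibrate with the glasses on, since the patient will do the task that way.

4. After a failure, lift the headset off, examine the shields, look for condensation, and refit. Marking the visit as missing straight away discards data you could probably have collected.

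5. If failure persists, use the patient's own contact lenses where available. Reflections, distortion, or frames make some glasses untrackable.

6. Validate with head-fixed targets covering the cup's positions and depths, because a passed calibration can still be inaccurate. Skip the first 0.5 seconds per target and use the following 1 second. Compute the angle between the gaze and eye-to-target vectors, reporting its mean as accuracy and its standard deviation as precision.

7. Count identical consecutive samples and review the eyes individually. Software may repeat old values during tracking loss, and combined gaze can conceal one bad eye. Refit if you cannot distinguish the cup from nearby objects.

8. Set the cup's gaze region from pilot data that include glasses wearers. Even when well fitted, they yield poorer accuracy and precision, with occasional errors of several degrees.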